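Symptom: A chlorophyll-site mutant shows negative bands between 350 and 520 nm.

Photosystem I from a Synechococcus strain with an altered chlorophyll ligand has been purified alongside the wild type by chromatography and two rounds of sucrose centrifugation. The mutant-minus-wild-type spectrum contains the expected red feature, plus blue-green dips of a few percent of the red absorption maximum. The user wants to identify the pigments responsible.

The usual response is to run pigment HPLC, but extraction pools integral carotenoids with loose ones that survived purification. One surplus carotene per wild-type monomer contributes roughly 2% of the red maximum, enough to cause such dips. Desalting is unlikely to remove it.

1. Keep the current spectra, and dilute both samples twofold with sucrose-free buffer containing 0.05% dodecyl maltoside.
2. Centrifuge them in parallel through new 10–30% sucrose gradients at 240,000 × g for 12 hours in a swinging-bucket rotor.
3. Recover matching oligomeric bands and scan as before.
4. Correct baselines, and scale each 550–750 nm area to the sample's chlorophyll count per monomer.
5. Plot the old and new differences together.

Dips that disappear beside an unchanged red feature indicate loose carotenoid. Smaller dips call for another gradient, since there is little evidence that three always suffice. An altered red feature suggests damage or free chlorophyll. Consider integral pigment loss only for unchanged dips larger than the spread among wild-type batches, and then use HPLC on the repurified material.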